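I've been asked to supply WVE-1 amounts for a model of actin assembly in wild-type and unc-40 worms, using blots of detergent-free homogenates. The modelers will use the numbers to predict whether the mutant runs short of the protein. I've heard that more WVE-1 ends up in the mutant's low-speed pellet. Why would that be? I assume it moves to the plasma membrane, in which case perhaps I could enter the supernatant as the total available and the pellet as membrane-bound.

The extra pelleting is real, and it can make the mutant supernatant look about half depleted. My explanation is only one possibility, though. The protein might be on plasma membrane or large organelles, or simply caught in unbroken tissue or embryos. I can't label the pellet membrane-bound, and supernatant values would build a false shortage into the model.

I'll blot equal volumes of unspun homogenate, supernatant and pellet resuspended to the supernatant's volume, checking that the fractions sum to the whole. The modelers will get the unspun values as their WVE-1 totals.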